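A botanist who finds two equally long branches on a cut stem will assume that neither suppressed the other. In some Arabidopsis lines, however, one dominates, stops for unknown reasons, and lets its rival catch up. More generally, a large difference can vanish before anyone measures it. Consider a case from cell culture.

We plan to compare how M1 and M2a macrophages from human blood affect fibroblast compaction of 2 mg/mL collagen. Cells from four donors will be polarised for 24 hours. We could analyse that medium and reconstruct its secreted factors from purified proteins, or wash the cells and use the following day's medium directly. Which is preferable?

The second option samples a stimulated process only after its opening phase. That medium corresponds to the final branch lengths, and early secretion to the unseen period of dominance. In THP-1 macrophages, washing at 24 hours removes the M1 burst of TNF-α, IL-1β and IL-18, and can erase subset differences in compaction. Primary cells may do likewise, and be wrongly judged equivalent.

The botanist need only measure earlier. Here the early sample contains polarising agents, which themselves affect gels, so reconstruction is the safer choice.

Assay both days' media, including IL-6 in the panel. If the distinguishing cytokines persist, the later medium may suffice. Otherwise, add recombinant factors to fresh medium at their mean 0–24 hour concentrations, without agents. Separately incubate the agents without cells for 24 hours, to mimic their decay. Confirm that cocktail plus aged agents acts like the original medium before comparing the cocktails alone.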